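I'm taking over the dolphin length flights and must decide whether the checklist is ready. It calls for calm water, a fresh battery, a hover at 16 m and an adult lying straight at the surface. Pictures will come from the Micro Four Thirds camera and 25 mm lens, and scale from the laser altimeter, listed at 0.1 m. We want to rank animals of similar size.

One line sets both how much detail I see and how large my scaling measurement is. Those pull against each other. The smaller a reference measurement, the more a given slip in it distorts whatever is scaled from it.

Height is my reference, and at 16 m every 16 cm of error shifts a length by 1%. Two dolphins a few centimetres apart could swap ranks from flight to flight, however sharp they look.

Nor can I rely on the listed 0.1 m. Aboard a tilting drone over water, it is probably more like 0.3–0.4 m, swamping marking and posture errors. With this lens, 40–50 m gives two to three times the precision and similar average accuracy.

So the checklist needs amending. I'll write in 45 m, add tilt correction and smoothing of the laser log, and check spread and bias over a float of known length, in separate hovers, before ranking any animals.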